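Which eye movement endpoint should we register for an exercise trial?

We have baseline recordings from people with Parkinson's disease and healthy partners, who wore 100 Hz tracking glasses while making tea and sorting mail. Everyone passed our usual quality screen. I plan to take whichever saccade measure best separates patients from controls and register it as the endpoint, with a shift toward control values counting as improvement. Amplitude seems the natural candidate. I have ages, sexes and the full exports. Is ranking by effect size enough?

First find out whether each difference holds once you account for missing samples. Your glasses get only a handful of readings per saccade, and a short gap can trim, divide or erase one. Large saccades are the most exposed. If patients are tracked less well, their amplitudes can look smaller for that reason alone, and an exercise program that merely steadied the glasses could look like a success. Passing your screen is no guarantee, even with typical losses below 1%.

Treat tea making and mail sorting separately. Work out the percentage of invalid samples in each person's analyzed stretch, test patients against partners with a rank-sum test, and draw a scatterplot of each candidate against loss.

Then run the comparison that should drive your choice, using one mean per person:

`candidate ~ group + age + sex`

`candidate ~ group + age + sex + percent_invalid`

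Enter the percentage as a continuous predictor. Add a participant random intercept only if you keep several rows per person.

You might object that tremor causes the loss, so adjusting removes part of the disease. However, tremor that shakes the camera and truncates a recorded saccade produces measurement error, which you don't want in an eye movement endpoint.

Put both group coefficients and the loss slope, with confidence intervals, in your justification. A coefficient that collapses is more worrying than a steady one whose interval widens because group and loss are correlated. Check that patients and partners share a range of loss, because otherwise no adjustment can separate them. If a few people have most of the leverage, leave them out in a refit or try `log(1 + percent_invalid)`.

Prefer a candidate that holds up. If amplitude doesn't, report that these recordings cannot distinguish its group difference from tracking quality. Parkinson's can truly reduce saccade size, and sicker patients may also track worse, so seek cleaner recordings before either registering or abandoning it.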